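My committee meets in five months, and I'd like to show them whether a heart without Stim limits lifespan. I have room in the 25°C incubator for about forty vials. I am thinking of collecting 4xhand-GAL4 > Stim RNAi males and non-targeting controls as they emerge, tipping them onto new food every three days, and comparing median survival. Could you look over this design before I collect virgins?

Clip the wings off both genotypes on the day of eclosion. This knockdown leaves many flies with blistered or torn wings, and carrying them causes much of the early male death, so your current design would exaggerate the heart's role. Expect clipping to remove over half of the deficit, leaving about 12 days. To judge whether that remainder is cardiac, add clipped knockdowns and controls using tinC-GAL4, which spares the wings. Run three independent curves of 20–30 males per group, up to ten per vial, and show your committee each driver's deficit against its own clipped controls.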